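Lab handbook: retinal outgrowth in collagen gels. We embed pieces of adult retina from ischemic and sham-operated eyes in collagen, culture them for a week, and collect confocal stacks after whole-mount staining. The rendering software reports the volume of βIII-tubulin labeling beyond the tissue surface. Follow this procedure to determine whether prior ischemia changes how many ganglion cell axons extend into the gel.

1. Include GFAP in the stain. Ischemia increases the exit of Müller cells and astrocytes, some bearing βIII-tubulin, so labeled volume can swell without additional axons.
2. Define a shell 200 µm from the tissue to standardize scoring.
3. Working blind, count fine, continuous, tubulin-positive fibers piercing it only when they lack GFAP, because glia may extend equally far.
4. Judge contacts in individual optical slices, since masking GFAP would remove adjoining axons.
5. Report glial outgrowth separately. Its share of the signal in gels is uncertain, so measure it in your stacks.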